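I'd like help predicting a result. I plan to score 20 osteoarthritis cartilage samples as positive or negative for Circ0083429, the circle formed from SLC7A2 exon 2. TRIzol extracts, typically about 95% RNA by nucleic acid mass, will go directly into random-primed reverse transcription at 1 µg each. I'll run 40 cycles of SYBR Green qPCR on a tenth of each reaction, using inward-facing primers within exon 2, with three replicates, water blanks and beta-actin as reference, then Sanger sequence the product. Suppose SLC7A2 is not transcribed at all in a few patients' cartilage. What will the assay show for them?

Those patients will almost certainly score positive, even though they have no circle.

Inward-facing primers within one exon amplify that exon from genomic DNA just as they do from cDNA, so no duplication is needed. Is there enough DNA to matter? If the remaining 5% of your nucleic acid is DNA, each reverse transcription receives about 50 ng and each qPCR about 5 ng. That is roughly 1,500 copies of the exon, enough for a Ct somewhere in the upper twenties, well within 40 cycles.

The replicates will agree, the water blanks should stay clean, and beta-actin will amplify normally. Sanger sequencing will return the expected exon 2 sequence, so none of these checks will expose the error. In patients who do transcribe SLC7A2, the primers will also detect linear mRNA.

Use outward-facing primers that amplify across the back-splice, treat the extracts with DNase, and include controls without reverse transcriptase. Then confirm that the sequenced product joins the end of exon 2 to its beginning.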